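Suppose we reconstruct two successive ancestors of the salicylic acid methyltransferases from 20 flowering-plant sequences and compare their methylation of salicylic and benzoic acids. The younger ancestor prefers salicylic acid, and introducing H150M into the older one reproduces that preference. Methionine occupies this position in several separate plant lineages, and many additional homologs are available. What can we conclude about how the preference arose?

A historical cause needs the right effect and the right timing. Assays supply the effect, whereas timing is inferred from sampled descendants. H150M can reproduce the shift yet leave its branch in a denser reconstruction showing that same shift. Merged independent gains are the likely explanation, although alignment, tree or model differences are possible.

Timing must therefore be checked separately. Rerun the unchanged pipeline with all homologs, read both nodes' posterior probabilities, and count origins. Compare the original set, random subsets and another tree or model. Unless H150M stays with one origin, making it a likely cause, conclude only that it is sufficient.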